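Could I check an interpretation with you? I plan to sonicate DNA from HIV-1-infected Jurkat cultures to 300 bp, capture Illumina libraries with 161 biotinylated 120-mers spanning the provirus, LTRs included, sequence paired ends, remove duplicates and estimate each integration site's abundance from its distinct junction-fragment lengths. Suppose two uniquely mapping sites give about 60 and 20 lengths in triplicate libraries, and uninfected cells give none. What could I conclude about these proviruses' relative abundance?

The obvious reading is that the first provirus is about three times as abundant as the second. Sonication breaks each genome copy at a nearly random position, so each distinct length marks an independent starting molecule.

What gives me pause is whether one junction could be recovered more efficiently than the other. That would have to be roughly a threefold preference to erase your difference, and triplicates would share it. But both junctions are captured through essentially the same LTR sequence, carry the same adapters and map uniquely. Their host flanks differ, yet ordinary GC differences mainly change how many PCR copies a fragment yields, and with adequate sequencing depth, a length counts once however often it is read. Two molecules can also break at the same position, but with a couple of hundred usable lengths, I'd roughly correct 60 to 70 and 20 to 21, which barely moves the ratio.

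So the simple reading holds. The first provirus is roughly three times as abundant, meaning that about three times as many sampled cells carry that integration.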